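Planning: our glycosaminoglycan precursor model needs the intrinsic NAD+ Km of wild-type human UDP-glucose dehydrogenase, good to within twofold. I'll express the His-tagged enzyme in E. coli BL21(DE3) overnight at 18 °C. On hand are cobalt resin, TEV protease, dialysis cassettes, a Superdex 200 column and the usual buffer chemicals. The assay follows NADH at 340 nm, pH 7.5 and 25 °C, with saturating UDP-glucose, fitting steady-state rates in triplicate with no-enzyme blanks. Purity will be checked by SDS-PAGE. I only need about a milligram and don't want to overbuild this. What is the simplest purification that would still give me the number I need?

A milligram should come easily off cobalt, and a Km doesn't depend on knowing the active enzyme concentration, so a little inert contamination is harmless. The tag is unlikely to move it twofold, which makes TEV hard to justify. Superdex would remove aggregates, but dead protein mainly lowers the apparent turnover number. So far, cobalt and dialysis look sufficient.

What could be present that a gel wouldn't show? Human UDP-glucose dehydrogenase is a hexamer with tight feedback inhibition by UDP-xylose, which stabilises an inactive conformation and alters the response to NAD+. E. coli shouldn't supply UDP-xylose itself. However, its ArnA enzyme converts UDP-glucuronic acid into the close analogue UDP-4-keto-xylose, and I will be overexpressing the enzyme that makes ArnA's substrate all night. My protein could arrive carrying an inhibitor, and a ligand buried in a closed hexamer might survive both dialysis and gel filtration.

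Would the assay cure that? Dilution and saturating UDP-glucose favour displacement, but if release is slow, or recovery depends on NAD+ binding, the low-NAD+ rates will suffer most. I could get tidy triplicates and an inflated Km, with nothing amiss in the blanks. Displacing the ligand while the protein is immobilised costs little, because flowing buffer carries away whatever is released. A thorough wash should also reduce ArnA, which itself sticks to metal resins and can generate NADH from my product.

I'll use one cobalt column, adding a long, slow, room-temperature wash with salt, low imidazole and millimolar UDP-glucose, without NAD+, then elute and dialyse thoroughly, leaving the tag on. As my one check, I'll heat-denature an aliquot and compare the cleared supernatant with dialysis buffer at 260 nm, repeating the wash if nucleotide remains. Carryover is a plausible risk rather than a certainty, but it could exceed my twofold allowance, and I'm reasonably confident that a nucleotide-free preparation will give the number the model needs.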